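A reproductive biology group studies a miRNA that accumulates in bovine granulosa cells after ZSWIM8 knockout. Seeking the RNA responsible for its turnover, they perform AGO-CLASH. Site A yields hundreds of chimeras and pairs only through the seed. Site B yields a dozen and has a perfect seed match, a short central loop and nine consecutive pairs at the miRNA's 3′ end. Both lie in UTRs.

**Which site is more promising?** Site B is, because degradation usually requires extensive 3′ pairing. Chimeras establish binding, but their numbers also reflect expression and ligation.

**How should all sites be prioritized?** Require perfect seeds, at most seven consecutive mismatches afterward, six consecutive pairs within the miRNA's last 13 nucleotides, and positive vertebrate phyloP for both paired segments. Rank by binding energy of the miRNA's 3′ region alone, most negative first.

**Will this hold in cattle?** Results vary between laboratories, so check how known triggers rank, then delete candidate sites.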